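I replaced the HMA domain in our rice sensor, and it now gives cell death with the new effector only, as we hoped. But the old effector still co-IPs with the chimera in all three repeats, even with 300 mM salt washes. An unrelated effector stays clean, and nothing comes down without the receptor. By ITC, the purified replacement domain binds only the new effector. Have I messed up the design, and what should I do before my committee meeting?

Your design looks sound. Judge the switch by activation, and here cell death and ITC both show what you wanted. The co-IP is probably real too. My best bet is that the old effector contacts the sensor outside the HMA domain without activating it, since co-IP reports association with any part of the receptor and you kept most of it. This can happen with the rice sensors Pikm-1 and RGA5, but needs checking for yours. Alternatively, a plant protein could bridge the two, or an HMA interaction too weak for ITC could be stabilised in the full receptor.

Build a sensor without its HMA now by joining the flanking domains, and include it from the start in future swaps. An unrelated effector controls for stickiness but can't show where the old one associates.

Before the meeting, run one co-IP testing both effectors, at similar input levels, against the original sensor, the chimera, the deletion and the replacement HMA alone. Keep your unrelated effector control, and use the new effector to show that the isolated domain works in leaves. Recovery of the old effector with the deletion puts a contact outside the swap, though it could still be indirect. Recovery with the isolated HMA suggests weak binding, a plant bridge or modification, while recovery only with full receptors suggests a combined surface.

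If you have time, coexpress both effectors with the chimera and its helper, increasing the old one and confirming expression by blot. Undiminished cell death argues that the association doesn't interfere, and I'd only consider redesigning if it does.

Tell the committee that you switched recognition and are mapping a residual association that doesn't trigger cell death. If cloning runs late, that result and plan are enough.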